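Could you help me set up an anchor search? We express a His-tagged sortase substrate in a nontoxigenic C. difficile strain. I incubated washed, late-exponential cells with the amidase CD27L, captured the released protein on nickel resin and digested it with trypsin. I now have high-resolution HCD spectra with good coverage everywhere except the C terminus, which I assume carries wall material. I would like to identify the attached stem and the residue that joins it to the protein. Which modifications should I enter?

Above all, include stems that begin at D-Glu. An amidase should leave L-Ala in place, but anchors released from intact cells by CD27L can lack it. Predictions from the annotation are then 71.037 Da too heavy per stem, or they match the wrong isomer perfectly.

1. Calculate the tryptic peptide ending at the sorting-motif threonine.

2. Build stems with and without position 1. The normal positions are L-Ala, D-Glu, meso-diaminopimelate (mDAP) and D-Ala, with Gly occasionally fourth. Add 71.0371 Da per Ala, 129.0426 per Glu, 172.0848 per mDAP and 57.0215 per Gly. Include dimers with either or both stems trimmed.

3. Look first for +372.164 Da, most likely positions 2–4 ending in D-Ala. Also prioritize +301.127 for positions 2–3, +358.149 for positions 2–4 ending in Gly, and +673.292 for a dimer of the first two forms.

4. Read the order from fragments, because an untrimmed tripeptide also adds 372.164 Da. Loss of Glu (129.043 Da) with Ala retained, leaving y ions shifted by 243.122 Da, places Glu first. Loss of 89.048 Da places Ala at a C terminus. The untrimmed isomer should instead lose 71.037 and 200.080 Da. Require several concordant ions that your protein's residues cannot explain.

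5. Check the connections. Threonine-containing y ions carrying only 172.085 Da extra identify mDAP as the attachment residue. If the dimer loses its sole alanine from a C terminus, that supports a 3→3 cross-link.

6. Compare related species, even if they coelute. Alanine-free stems corroborate trimming. A species about 18 Da heavier that readily sheds the excess may be a water adduct.

Report stereochemistry as inferred from known wall chemistry. These priorities rest on narrow evidence, so let your spectra decide. To learn whether CD27L or a cellular hydrolase removes L-Ala, digest purified, enzyme-free walls, keeping candidates with L-Ala and sugars in that search.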